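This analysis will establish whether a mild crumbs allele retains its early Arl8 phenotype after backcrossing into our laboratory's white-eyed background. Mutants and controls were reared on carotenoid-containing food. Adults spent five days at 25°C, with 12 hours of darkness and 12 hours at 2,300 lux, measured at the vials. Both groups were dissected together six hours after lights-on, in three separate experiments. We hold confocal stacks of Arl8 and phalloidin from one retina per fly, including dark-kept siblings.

**Suitability of the material.** A comparison of this kind can give a false negative when flies are housed at a few hundred lux, since the defect depends on light. Uninterrupted bright light also conceals it by producing clusters in controls. Our flies received 2,300 lux with dark nights, within the working range of 2,100–2,500 lux. Neither concern applies, and we will carry out the ordinary comparison on the existing stacks.

**Image checks.** We will first record whether control Arl8 compartments lie in rows near the rhabdomere bases. We will then assess mutant rhabdomeres in the phalloidin channel. Any damaged retinas will be reported separately, because our question concerns the period before degeneration.

**Measurement.** With file names coded, we will trace longitudinally oriented ommatidia on the phalloidin image, in slices separated by at least 1 µm. A spot must be at least five standard deviations above the mean Arl8 intensity of its region. Spot size and intensity will be averaged within each stack and divided by the control mean from the same experiment. Counts and aspect ratios will not be outcomes, as they do not distinguish this allele from controls.

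**Comparison.** Stack values will be averaged to give one value per retina. For each outcome, we will estimate the genotype difference and its 95% confidence interval, treating experiment as a block. Dark-kept siblings will be analysed identically, and any light-dependent increase should be absent from them.

**Interpretation.** Larger, brighter mutant spots will indicate that the phenotype survived backcrossing. A narrow interval around zero will be reported as evidence of little or no change in this background under these conditions, while a wide interval will be inconclusive. We will make no claim about degradation rates or the cause of later degeneration, which morphology cannot establish.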